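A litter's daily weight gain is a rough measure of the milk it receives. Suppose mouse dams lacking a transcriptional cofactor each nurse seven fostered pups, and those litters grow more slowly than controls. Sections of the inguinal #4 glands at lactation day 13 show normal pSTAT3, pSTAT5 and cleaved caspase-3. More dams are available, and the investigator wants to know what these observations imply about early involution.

Write total milk delivery as M = m1 + m2 + m3 + m4 + m5, with one term per gland pair. Growth reflects M, but the sections bear only on m4. Extending their result to M assumes that all pairs regress together. Yet #3 can involute while #4 retains normal markers, although how commonly is unknown. Involution therefore remains possible.

It follows that #3 needs its own measurement. Collect #3 and #4 from each remaining dam, score alveolar loss and the same markers separately, and compare genotypes within each position. Involution at either could lower M.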